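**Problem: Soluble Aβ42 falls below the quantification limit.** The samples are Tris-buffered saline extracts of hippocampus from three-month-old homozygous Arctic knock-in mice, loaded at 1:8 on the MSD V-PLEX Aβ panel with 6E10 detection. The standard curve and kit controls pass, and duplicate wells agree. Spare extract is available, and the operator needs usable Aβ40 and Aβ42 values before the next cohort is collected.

**Likely causes:** The extract is too dilute for tissue with so little amyloid, or the kit is the less sensitive option for it. Passing standards exclude neither cause.

**Remedy:**

1. Reload the extract undiluted.
2. Try the 4G8 panel, even though the Arctic substitution lies inside its epitope. Epitope position does not predict sensitivity in tissue, and 4G8 may outperform 6E10 in young Arctic homozygotes. Support for this is limited, so verify it on your material.
3. Split one hippocampal pool between the kits and run it neat, 1:2, 1:4 and 1:8, with and without a known spike.
4. Check that dilution-corrected values agree. Calculate percent recovery as 100 × (spiked − unspiked)/concentration added.
5. Adopt the kit that passes both checks and remains quantifiable at the highest dilution. Assess Aβ40 and Aβ42 individually.

**Caution:** Restored signal does not prove accurate concentrations, because 4G8 may bind mutant peptide more weakly than the calibrator. Include Aβ42/Aβ40 in the report, and use matching synthetic standards for absolute comparisons between genotypes.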